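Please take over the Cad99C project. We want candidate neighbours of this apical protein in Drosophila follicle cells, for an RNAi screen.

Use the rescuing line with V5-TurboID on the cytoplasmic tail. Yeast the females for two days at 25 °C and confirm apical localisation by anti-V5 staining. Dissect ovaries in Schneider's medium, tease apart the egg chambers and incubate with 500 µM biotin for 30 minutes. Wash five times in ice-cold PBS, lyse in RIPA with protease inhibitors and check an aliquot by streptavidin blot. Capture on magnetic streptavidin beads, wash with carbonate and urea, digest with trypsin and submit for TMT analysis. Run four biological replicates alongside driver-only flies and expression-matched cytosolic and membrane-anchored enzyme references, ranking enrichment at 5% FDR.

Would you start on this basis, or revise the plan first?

Cad99C sits on follicle cell microvilli facing the oocyte, which raises the question of whether added biotin can reach the enzyme. The apical surface is enclosed within the egg chamber, but TurboID is on the cytoplasmic tail. Biotin therefore only needs to enter through the outward-facing basal side and diffuse across a thin cell, where ATP is also available. Thirty minutes at 500 µM is reasonable for separated chambers, and the streptavidin blot will reveal poor labelling before capture.

Yeast supplies dietary biotin, so some labelling will occur before dissection, including while Cad99C travels to the membrane. That would undermine a claim about a precise thirty-minute window, but the aim is a list of candidate neighbours. The reference enzymes experience the same feeding, and trafficking partners could be useful screen hits. Rescue and apical staining also make serious disruption by the tag unlikely.

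Background could come from abundant yolk, naturally biotinylated carboxylases and indiscriminate labelling of nearby cytoplasm. Carbonate and urea washes reduce nonspecific binding, the driver-only sample accounts for the carboxylases, and the expression-matched references account for general cytosolic and membrane labelling. Some apical bystanders may still rank highly, which is acceptable when RNAi will test their function. Leftover free biotin could compete for the beads, but five washes should remove most of it.

Extraction is another consideration, because the microvilli lie against the developing vitelline membrane, which eventually becomes cross-linked and insoluble. However, the labelled proteins are on the cytoplasmic side of the plasma membrane and should largely escape that cross-linking. RIPA may leave some tightly bound cytoskeletal material behind, which would shorten the list without invalidating the proteins recovered.

The project should start as planned. The remaining risks are a few missed neighbours and some bystanders, both tolerable at this stage, and it is fairly likely that the design will yield a useful ranked list for the screen.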